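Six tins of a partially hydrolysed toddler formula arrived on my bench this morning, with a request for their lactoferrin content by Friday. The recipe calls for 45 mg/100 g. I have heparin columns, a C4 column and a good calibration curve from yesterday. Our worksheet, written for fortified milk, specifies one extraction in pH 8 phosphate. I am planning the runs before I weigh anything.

Most people would simply follow the worksheet, but that could miss half the lactoferrin without spoiling the calibration. Recovery from hydrolysed formula varies between laboratories for untested reasons. I'll therefore extract spiked and unspiked powder twice in warm phosphate and subtract the results.

If under 90% of my addition returns, I'll use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together, to aid release and capture. At this content, I'll keep two or three extractions. That recipe has thin support, so I'll spike again.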